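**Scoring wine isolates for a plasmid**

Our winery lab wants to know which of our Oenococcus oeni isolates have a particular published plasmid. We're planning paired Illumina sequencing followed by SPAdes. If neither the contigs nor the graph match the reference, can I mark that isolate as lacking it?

Reads can hold a reconstructable plasmid that SPAdes omits from both contigs and graph. This happens in E. coli; Oenococcus is untested, so don't assume it escapes. Treat your blanks as unresolved. Remove adapters, trim at Phred 20 and run default plasmidSPAdes, which recovers about half of the missing plasmids in E. coli. Keep your original hits, and map the remaining isolates' reads to the reference. Report "not detected in the reads" only when plasmid-specific regions have no coverage despite good chromosomal depth.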